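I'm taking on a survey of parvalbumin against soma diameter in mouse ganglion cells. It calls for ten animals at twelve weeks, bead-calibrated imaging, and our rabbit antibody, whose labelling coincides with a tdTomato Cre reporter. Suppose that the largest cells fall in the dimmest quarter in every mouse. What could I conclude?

Sorting by size also sorts by cell type, so I'd be comparing unlike cells on the word of one reagent. Any tendency it has to under-report a type would be just as repeatable as a real shortage of protein. Ten concordant mice couldn't separate the two, and the beads only vouch for the microscope.

Here the ambiguity is real. Large ganglion cells that look weak with a rabbit parvalbumin antibody can look strong with a chicken antibody that fits the reporter equally well. There's no established explanation, and no verdict on which is faithful. I could end up calling cells low expressers when they have plenty. The tdTomato intensity is no help, as it reflects another promoter.

I could therefore write only that large cells were "less intensely labelled with this antibody", naming it and adding that detection may account for the difference. To say that they express less, even in rank, I need an independent antibody. I'll co-stain several retinas with one from another species, measure both within independently drawn masks, and assign quartiles twice. If large cells stay at the bottom, with little disagreement, the claim gains support. If they move, it must wait for evidence such as endogenously tagged protein.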